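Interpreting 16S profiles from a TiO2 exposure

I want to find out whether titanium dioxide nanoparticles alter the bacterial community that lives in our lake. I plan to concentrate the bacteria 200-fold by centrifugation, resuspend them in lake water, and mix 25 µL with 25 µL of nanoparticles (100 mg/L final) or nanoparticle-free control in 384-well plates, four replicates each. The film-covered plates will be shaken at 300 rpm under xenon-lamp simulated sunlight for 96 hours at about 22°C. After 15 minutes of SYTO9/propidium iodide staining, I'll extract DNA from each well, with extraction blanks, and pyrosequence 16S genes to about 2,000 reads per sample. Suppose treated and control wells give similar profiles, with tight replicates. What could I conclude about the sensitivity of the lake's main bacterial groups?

Similar profiles tell you about the bacteria present at the end, so the question is whether those still represent the lake. Over an hour they probably would. Four days at 22°C, at roughly 100 times natural density in 50 µL, allows many generations. Centrifugation recovers the smallest cells poorly, and crowding, nutrients from dying cells and prolonged irradiation favour fast-growing opportunists. Typical lake dominants, such as small Actinobacteria, are likely to dwindle in treated and control wells alike.

The shared control cannot rescue this, because a group lost from both cannot show a nanoparticle response. Tight replicates would only show that the shift is reproducible, and 2,000 reads says little about groups that have become rare. Sequence the original water and the starting concentrate, and shorten exposure to a few hours, using propidium monoazide or live-cell sorting so that DNA from killed cells doesn't hide losses.

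As planned, you could conclude that TiO2 did not detectably change the community that developed in the wells. The sensitivity of the lake's main groups would remain unknown.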